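Two bands on a gel ordinarily identify a Listeria isolate as serotype 1/2b. However, some strains of other serotypes have lost or acquired marker genes and give the identical pair. Repeating the test repeats the miscount, and only independent typing exposes it. A signature can have more owners than its original survey revealed.

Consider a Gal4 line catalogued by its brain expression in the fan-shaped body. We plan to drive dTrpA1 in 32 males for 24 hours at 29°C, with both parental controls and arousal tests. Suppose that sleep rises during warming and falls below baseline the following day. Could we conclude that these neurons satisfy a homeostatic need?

Membership of the target group again rests on a single sign, and any unlisted members will have their effects entered under its name. Gal4 expression corresponds to the bands, and labelled ventral nerve cord neurons to the unexpected strains. Neither control nor arousal test locates the responsible cells, so we might credit the brain with a rebound that it never produces.

The conclusion must wait. In the one driver for which there is evidence, the brain induces sleep, but the subsequent fall probably originates in the cord. Unlike isolates, neurons cannot be scored singly in this assay, so some must be subtracted. Repeat with and without tsh-Gal80, checking with GFP that it clears the cord and spares the target. Analyse warming and recovery separately. Losing only the fall, with induction undiminished, argues against homeostasis. Keeping both leaves it possible, and losing both means that neither belongs to the brain target alone.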